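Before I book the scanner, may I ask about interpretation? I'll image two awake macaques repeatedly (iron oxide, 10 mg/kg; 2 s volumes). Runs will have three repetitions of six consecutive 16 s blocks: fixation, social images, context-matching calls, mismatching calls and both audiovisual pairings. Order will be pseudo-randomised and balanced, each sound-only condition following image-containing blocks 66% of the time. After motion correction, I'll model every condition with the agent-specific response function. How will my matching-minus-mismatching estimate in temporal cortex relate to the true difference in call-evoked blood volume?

The thing I'd think through is carry-over. The iron oxide response has a tail lasting tens of seconds, so with consecutive 16 s blocks, some image-driven signal will certainly persist into the calls. To distort your contrast, though, it would have to escape the model and also contribute more to one kind of call than the other.

You're fitting every condition with the agent's own response function, so most of that tail is assigned to the block that caused it. The fit won't be perfect, but matching and mismatching calls both follow images 66% of the time, in a balanced order. Whatever remains should therefore fall about equally on both and cancel in the subtraction. The overlap costs some precision, which your repeated runs help recover.

So your matching-minus-mismatching estimate should track the true difference in call-evoked blood volume, with ordinary measurement noise and no appreciable bias from the preceding images. With the usual sign inversion for iron oxide, a positive value means a larger response to matching calls. Go ahead and book.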